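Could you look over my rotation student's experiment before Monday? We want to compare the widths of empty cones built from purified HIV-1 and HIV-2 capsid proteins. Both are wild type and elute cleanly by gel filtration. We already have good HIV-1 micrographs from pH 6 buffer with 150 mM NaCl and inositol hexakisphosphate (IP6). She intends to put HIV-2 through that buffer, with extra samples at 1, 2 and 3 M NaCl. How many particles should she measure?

Every HIV-2 sample in her series relies on chloride, so she may have nothing to measure. This protein is selective about its anion and can stay unassembled across that entire range, IP6 notwithstanding. Glutamate at 1 M typically gets it going within minutes.

Have her prepare a mixture that will finish at 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, pH 7.0. The protein goes in last, at 200 µM, followed by an hour at 37 °C. She should then stain unpelleted material with 2% uranyl acetate.

Cones should appear among tubes and some spheres. If they are scarce, increase the protein toward 500 µM. Going back to pH 6 would mostly produce little spheres, however well it suits HIV-1.

Experience elsewhere is inconsistent, so keep one NaCl sample at pH 7.0 to test the salt effect yourselves. Add HIV-1 in glutamate too, because that salt alters its shapes. Then classify at least 50 particles per condition across several grid positions, and distrust small differences, since deposition is uneven.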